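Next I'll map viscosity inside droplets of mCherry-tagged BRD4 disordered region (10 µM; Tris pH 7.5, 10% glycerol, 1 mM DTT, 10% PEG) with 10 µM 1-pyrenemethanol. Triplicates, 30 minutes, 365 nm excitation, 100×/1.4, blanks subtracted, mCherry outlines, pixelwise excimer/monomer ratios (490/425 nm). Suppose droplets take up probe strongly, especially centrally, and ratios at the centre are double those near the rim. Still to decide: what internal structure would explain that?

No internal viscosity structure is needed to explain it. The higher probe concentration at the centre could double the ratio in a droplet of uniform viscosity.

Taking a ratio cancels probe amount only if both channels scale equally with it. 1-Pyrenemethanol has one pyrene, so an excimer requires two molecules to meet, and excimer/monomer scales roughly as concentration divided by viscosity. There should be almost no excimer at 10 µM in bulk, so any appreciable signal in droplets already depends on enrichment. Roughly twice as much probe centrally would account for the whole effect, and uptake runs in exactly that direction. The uneven uptake may itself reflect uneven composition, but I can't infer a fluid core and stiff shell.

I'll titrate the probe and plot the ratio against local total intensity to see how closely it follows loading. For the viscosity map, I'll switch to a molecular rotor read by fluorescence lifetime, or a dilute linked bis-pyrene probe, and compare centre and rim by FRAP in the larger droplets.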